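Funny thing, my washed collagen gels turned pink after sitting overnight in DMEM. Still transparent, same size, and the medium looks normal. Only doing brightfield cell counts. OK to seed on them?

Yes, go ahead and seed. The pink is phenol red from the DMEM, which diffuses into the gel until it matches the surrounding medium. Clear gels of unchanged size in medium that looks normal are just what you'd expect, and the overnight soak has usefully equilibrated them.

The dye won't interfere with brightfield counts, so there's no need to wash it out. Just aspirate the old medium from the side of the well, keeping the tip off the gel, and add your cells in fresh, warm medium before the surface dries.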